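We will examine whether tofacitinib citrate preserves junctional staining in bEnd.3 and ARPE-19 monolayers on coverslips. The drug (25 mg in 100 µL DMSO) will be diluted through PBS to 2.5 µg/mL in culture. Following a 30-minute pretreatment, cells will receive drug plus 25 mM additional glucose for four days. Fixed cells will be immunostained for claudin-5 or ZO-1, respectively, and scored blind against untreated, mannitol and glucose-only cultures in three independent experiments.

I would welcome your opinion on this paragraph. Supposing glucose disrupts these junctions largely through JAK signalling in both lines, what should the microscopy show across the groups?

Tofacitinib citrate at 2.5 µg/mL is about 5 µM, comfortably above the tens to hundreds of nanomolar that typically inhibit cellular JAK signalling. Thirty minutes allows entry, and the drug remains present throughout the glucose challenge.

The weakest step is the stock. Dissolving 25 mg in 100 µL requires 250 mg/mL, which probably exceeds its solubility in DMSO. Sampling a slurry would make the dose uncertain. However, the final concentration is readily soluble, and transferred solid can dissolve on sufficient dilution. Delivery would need to fall roughly tenfold or more to lose much inhibition, so this threatens dose accuracy more than the direction of the result. A clear stock at about 10 mg/mL avoids the issue and gives only 0.025% DMSO, easily matched across groups.

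The extra glucose also adds about 25 mOsm/L. This rise of roughly 8% is unlikely to disrupt junctions much, and equimolar mannitol tests it directly.

Given the assumed JAK dependence, untreated and mannitol cultures should show largely continuous border staining, claudin-5 in bEnd.3 and ZO-1 in ARPE-19. Glucose alone should produce weaker, fragmented borders, possibly with more cytoplasmic signal. Glucose plus tofacitinib should look substantially closer to the controls in both lines, with any residual damage reflecting incomplete inhibition or other pathways. The comparison is sound, although the stock preparation should be revised, and the conclusion should concern preserved junctional staining, since barrier function is not measured.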